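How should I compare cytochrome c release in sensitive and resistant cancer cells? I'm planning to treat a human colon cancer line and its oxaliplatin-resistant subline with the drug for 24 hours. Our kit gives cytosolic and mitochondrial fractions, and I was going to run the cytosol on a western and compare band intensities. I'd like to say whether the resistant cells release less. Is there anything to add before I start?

Cytochrome c that leaves the mitochondria doesn't necessarily stay in the cytosol, and two lines can differ in how much stays. Mouse N13 microglia are the known case. Following 24 hours of soluble amyloid β, the wild type loses something like a third more from its mitochondria than a P2X7-low variant does, but its cytosolic signal is slightly lower. Shed microvesicles are the leading explanation, although injured cells spilling protein and debris could produce the same picture.

Whether your colon lines behave this way is an open question, so **blot the mitochondrial fraction as well**, and do the accounting before trusting the cytosol.

1. Set up several dishes of each line with and without oxaliplatin. A workable start is 10^6 cells per 10 cm dish.
2. Fractionate at 24 hours, and make sure no mitochondrial marker appears in the cytosol.
3. Load the same cell equivalents of both fractions on one blot. Equal micrograms won't let you compare amounts directly between fractions.
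4. For each line, subtract untreated from treated cytosol to get the gain. Subtract treated from untreated mitochondria to get the loss.
5. Check whether gain equals loss in both lines, with replicate scatter much smaller than the difference you hope to detect. If the gain falls short, the cytosol is missing protein, but you can't tell from this whether it was exported, leaked or degraded.
6. To compare losses, try 100 × (1 − treated/untreated) on mitochondrial cytochrome c normalised to VDAC, after confirming that the drug leaves VDAC unchanged. This may include degradation or reduced synthesis as well as release.

If you only wanted to show that oxaliplatin triggers release in one line, a clear rise in clean cytosol would do, though a flat band wouldn't exclude release. Since you want to rank two lines, keep your cytosolic plan if both pass step 5, and otherwise use mitochondrial loss.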